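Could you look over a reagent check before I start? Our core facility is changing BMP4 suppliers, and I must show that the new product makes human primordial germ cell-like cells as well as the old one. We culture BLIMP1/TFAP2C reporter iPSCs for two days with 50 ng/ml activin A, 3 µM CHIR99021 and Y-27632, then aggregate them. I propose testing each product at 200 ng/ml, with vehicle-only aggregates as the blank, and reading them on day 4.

The usual design treats aggregates without BMP4 as a blank, and its flaw appears when preinduction already contains BMP4 plus a WNT agonist. Some lines then induce best in the blank and are held back by further BMP4. Your first two days include no BMP4, so that flaw does not apply. Go ahead with vehicle as your negative control.

Divide one batch of preinduced cells among vehicle, old product and new product, keeping cell numbers and other supplements identical. Alongside 200 ng/ml, include 50 and 100 ng/ml of each product, because a saturating dose can conceal weaker activity.

On day 4, establish the double-positive gate on live single cells from the vehicle wells and use it throughout. Record the percentage, then multiply the positive fraction by live cells per aggregate for yield. Confirm SOX17 and NANOS3 expression in sorted cells.

Run three independent inductions, deciding beforehand how large a difference your facility can tolerate. Accept the new product if both measures stay within that margin and the vehicle wells remain essentially negative.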